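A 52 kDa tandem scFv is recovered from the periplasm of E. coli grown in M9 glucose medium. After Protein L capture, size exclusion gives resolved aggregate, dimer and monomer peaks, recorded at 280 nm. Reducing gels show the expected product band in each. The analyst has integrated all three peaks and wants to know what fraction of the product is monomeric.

Absorbance adds across proteins, so each peak's area equals the product's contribution plus that of anything coeluting. With bovine plasma or serum, that second term can include IgG, albumin complexed with product and, beneath the monomer, roughly 50 kDa kappa chains. Such feeds can require Protein G to subtract IgG, followed by fraction screening. Bacteria in M9 encounter no bovine protein, so those contributions are zero. With clean gels and negligible light scattering, area is proportional to product mass. The ordinary formula therefore holds: monomer fraction = monomer area / sum of all three areas.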